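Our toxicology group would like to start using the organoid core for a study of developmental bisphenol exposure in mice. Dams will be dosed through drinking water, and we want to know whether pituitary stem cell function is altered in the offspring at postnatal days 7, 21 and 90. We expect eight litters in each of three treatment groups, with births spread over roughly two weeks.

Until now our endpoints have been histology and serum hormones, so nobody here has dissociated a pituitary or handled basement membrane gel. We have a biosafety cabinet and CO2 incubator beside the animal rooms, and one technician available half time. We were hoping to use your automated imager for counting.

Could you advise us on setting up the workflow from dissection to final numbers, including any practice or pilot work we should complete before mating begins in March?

Build the study around the litter as the experimental unit, taking one pup per sex per litter at each age. That means up to 144 preparations, with days 7 and 21 potentially overlapping, so arrange a second pair of hands or stagger mating in blocks containing all three treatments.

Before March, have your technician train with us for two or three sessions, then run three practice preparations per age and one complete rehearsal through imaging. This will show whether day 7 pups need pooling within litters. Reserve one gel lot, and avoid polycarbonate and polysulfone cages and bottles, which can leach bisphenols.

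Full adult pituitary medium can suppress day 7 organoid formation and mask age differences. Split each practice preparation between it and a reduced medium (supplemented base with only RSPO1, EGF, SB202190 and cholera toxin, at the usual doses). Use the reduced medium throughout if it raises day 7 yield without lowering it in adults or at day 21, where the response is uncertain. Otherwise, keep both.

On collection days, handle six to eight coded samples. Isolate the anterior lobe into cold medium, digest to single cells and count viable yield. Seed three 30 µl domes at about 10,000 cells each in 70% gel, keeping the gel on ice. Set for 20 minutes at 37°C, add your chosen medium with 10 µM Y-27632 initially, and feed every two to three days.

Book the imager for a fixed culture day, around day 10, and validate its counts against manual ones during the pilot, using z-stacks and a fixed size threshold. Report organoids per 1,000 cells and diameter, with litter as a random effect. Fix spare littermates' glands for SOX2 and Ki67 staining to support the culture results.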